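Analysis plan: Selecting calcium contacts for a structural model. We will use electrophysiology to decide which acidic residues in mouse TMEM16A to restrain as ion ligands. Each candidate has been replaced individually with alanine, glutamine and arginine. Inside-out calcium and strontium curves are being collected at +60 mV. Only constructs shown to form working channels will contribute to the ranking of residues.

Eligibility will be tested with a final, chelator-free application of 10 mM CdCl₂, controlled by washout and untransfected patches. Requiring a response to 10 mM calcium or strontium could exclude the most informative mutants. Cadmium can open these without introduced cysteines because, although approximately 1,000-fold less potent than calcium on wildtype, it is least affected by the substitutions.

Cadmium-only responders will count as severely impaired in calcium activation, and nonresponders as unresolved. Ion-dependent shifts and severe charge-reversal effects will support a contact without proving it.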